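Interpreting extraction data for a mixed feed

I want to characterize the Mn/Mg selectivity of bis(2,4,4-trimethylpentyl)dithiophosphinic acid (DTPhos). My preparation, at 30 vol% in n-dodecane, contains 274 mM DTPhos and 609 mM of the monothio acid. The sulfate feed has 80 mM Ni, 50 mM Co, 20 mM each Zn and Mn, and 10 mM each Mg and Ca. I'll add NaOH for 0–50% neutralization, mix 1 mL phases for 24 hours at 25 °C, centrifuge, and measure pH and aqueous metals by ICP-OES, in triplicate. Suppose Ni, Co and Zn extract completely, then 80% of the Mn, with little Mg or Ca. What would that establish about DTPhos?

The monothio acid makes up about 69% of your extractant, and there is too little DTPhos to account for the metal extracted. At two ligands per divalent ion, 274 mM DTPhos can hold 137 mM metal. Ni, Co and Zn total 150 mM, so they would exhaust it before Mn begins to load. Adding 16 mM Mn brings the ligand demand to about 332 mM.

The stronger dithio acid should be tied up mainly by those first metals, leaving Mn to be extracted largely by the monothio acid, possibly with some mixed complexes. That goes well beyond a small synergistic contribution, since the monothio acid may be setting the Mn/Mg selectivity itself.

Your result would establish that this mixture prefers Mn to Mg and Ca at this loading, but would say little about DTPhos alone. Purify the DTPhos, confirm its composition by phosphorus-31 NMR, and repeat with ligand in clear excess or with a Mn/Mg-only feed. Compare separation factors at matched equilibrium pH against the monothio acid alone and a defined blend.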